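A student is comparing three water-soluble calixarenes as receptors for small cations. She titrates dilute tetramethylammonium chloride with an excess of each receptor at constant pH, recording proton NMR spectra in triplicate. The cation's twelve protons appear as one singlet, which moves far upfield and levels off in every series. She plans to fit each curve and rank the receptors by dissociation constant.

1. How do these curves arise? Fast exchange averages the free and bound shifts, so peak position follows the fraction bound.

2. Could proton choice distort her ranking? That happens when inequivalent protons on one molecule yield different apparent constants, often through small or nearly linear shifts. Her cation's protons are all equivalent, leaving nothing to choose between or pool.

3. How should she proceed? She should fit δ = δ₀ + Δδmax·L/(Kd + L) against receptor concentration L as planned, then rank by Kd with confidence intervals from her replicates.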